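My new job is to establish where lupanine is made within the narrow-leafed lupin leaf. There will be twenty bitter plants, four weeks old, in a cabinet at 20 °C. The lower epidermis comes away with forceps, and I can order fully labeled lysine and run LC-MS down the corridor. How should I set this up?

I'm tracing something mobile, so it's tempting to take the organ apart and test each candidate alone. Yet isolation is itself a treatment, and whichever tissue copes worst may seem to be the least productive.

In this leaf, I'd be stacking the odds against the epidermis. Peels in medium lose almost their whole alkaloid content within six hours, and no one knows why. I could cross off a real source.

So the forceps wait until harvest. Whole leaves will drink 5 mM labeled lysine through the petiole, with unlabeled lysine for controls. At 0, 6, 10, 18 and 24 hours I'll peel three and freeze the fractions at once. To distinguish making from receiving, I'll look for an early lead in both labeled lupanine and percent labeling, measure labeled lysine in each fraction, and check lysine decarboxylase expression in fresh peels against the remainder.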